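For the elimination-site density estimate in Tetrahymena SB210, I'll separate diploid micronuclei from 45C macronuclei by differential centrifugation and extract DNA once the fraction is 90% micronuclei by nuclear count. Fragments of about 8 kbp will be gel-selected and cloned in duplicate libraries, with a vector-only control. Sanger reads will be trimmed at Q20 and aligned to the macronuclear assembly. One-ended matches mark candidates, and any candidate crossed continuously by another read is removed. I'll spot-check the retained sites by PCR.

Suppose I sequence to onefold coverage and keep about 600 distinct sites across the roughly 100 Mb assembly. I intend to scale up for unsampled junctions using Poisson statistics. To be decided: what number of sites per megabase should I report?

The main concern is that purity is counted in nuclei, whereas the library samples DNA. Ninety micronuclei at 2C contribute 180 genome copies, while ten macronuclei at 45C contribute 450. Allowing for a micronuclear genome roughly 1.5 times larger, and for micronuclei having replicated to 4C, about 45–65% of reads would be macronuclear.

This causes two losses. First, onefold total coverage provides only about 0.25–0.35-fold micronuclear coverage. With two junctions per site, roughly 40–50% of sites are sampled. Second, macronuclear reads run continuously across genuine elimination sites, so the filter discards true candidates. At 0.45–0.65-fold macronuclear coverage, only about 50–65% escape. Overall recovery is therefore roughly 20–33%. Duplicate libraries share this bias, and PCR of retained sites cannot reveal discarded ones.

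The simple Poisson correction would give 7 sites per megabase, or 9.5 if each site were treated as one target, and both are substantial underestimates. The likelier density is roughly 20–30 per megabase, but only the observed 6 per megabase should be reported for now, as a lower bound. A firm estimate requires restoring the crossed candidates, validating a sample by PCR, and recalculating with micronuclear coverage measured from junction versus spanning reads at confirmed sites.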